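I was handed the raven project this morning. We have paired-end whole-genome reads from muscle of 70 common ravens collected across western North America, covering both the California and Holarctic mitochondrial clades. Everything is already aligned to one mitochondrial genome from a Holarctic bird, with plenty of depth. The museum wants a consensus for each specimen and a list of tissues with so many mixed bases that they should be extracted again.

If I simply rank these alignments by mixed sites, I may condemn good California specimens. Distance from the reference can create apparent heteroplasmy, and neither depth nor tight filters will protect me. Each bird needs a reference from its own clade first.

I'll keep everyone for now and confirm clades with a coding-region tree. Then I'll find a complete sequence near the root of each clade, without gaps, nonsense variants, clustered reversions or many private mutations.

All birds go against each sequence separately. I'll use deduplicated, properly paired primary alignments, mapping quality above 30, base quality at least 20, depth at least five and a minor fraction of at least 0.15. I don't know how large the effect is in ravens, so I'll rank-test mixed and missing coding counts between references within each clade.

Only the matched counts will decide my list. The cutoff will be the upper quartile plus 1.5 interquartile ranges, set per clade if their distributions differ. Birds still above it could reflect contamination or nuclear copies.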